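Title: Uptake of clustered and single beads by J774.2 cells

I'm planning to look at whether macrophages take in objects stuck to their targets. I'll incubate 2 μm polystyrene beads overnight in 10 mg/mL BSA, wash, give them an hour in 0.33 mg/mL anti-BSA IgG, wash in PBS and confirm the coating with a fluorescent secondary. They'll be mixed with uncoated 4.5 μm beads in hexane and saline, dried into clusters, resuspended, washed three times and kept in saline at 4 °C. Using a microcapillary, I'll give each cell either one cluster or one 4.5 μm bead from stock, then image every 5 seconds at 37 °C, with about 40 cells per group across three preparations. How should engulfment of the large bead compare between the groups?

Let's imagine we conclude that attached objects get swallowed, and we're wrong despite a good coating check. Working backwards, we reach the hexane and drying step, where IgG could move onto the large beads. Our staining came earlier, and our stock beads skipped that step, so neither would reveal it.

How much could move? We've washed away free antibody, leaving only the small beads' coat as a source. Each large bead has about five times a small bead's area, so at comparable bead numbers, even a tenth transferring gives roughly 2% of the original density. That IgG must also remain functional and survive three washes. Traces are plausible, but enough to make an ordinary target is unlikely. Staining finished clusters with our secondary would check this.

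We should also allow for uptake of bare polystyrene through scavenger receptors. To erase the contrast, that would have to match Fc-triggered uptake, and it is usually slower and less reliable.

So we expect the large bead to be engulfed more often and sooner in clusters than alone. The coated bead starts a phagocytic cup, which can then extend over its attached neighbour, while single stock beads show lower background uptake.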